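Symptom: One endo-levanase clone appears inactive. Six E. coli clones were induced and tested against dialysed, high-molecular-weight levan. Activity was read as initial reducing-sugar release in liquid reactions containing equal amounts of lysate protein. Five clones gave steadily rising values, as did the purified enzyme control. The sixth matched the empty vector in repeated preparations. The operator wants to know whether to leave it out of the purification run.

Leave it out and proceed with the other five. Active clones can be wrongly rejected when unstained levan agar is scored only for clearing, because partial digestion may make the agar cloudier. Here the measurement is reducing sugar in liquid, and each cut creates a new reducing end however the mixture looks. The controls behaved properly, so the ordinary reading holds: this lysate has no detectable activity under these conditions. There is no need for agar-plug chromatography. If the clone matters, check its insert and soluble expression.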